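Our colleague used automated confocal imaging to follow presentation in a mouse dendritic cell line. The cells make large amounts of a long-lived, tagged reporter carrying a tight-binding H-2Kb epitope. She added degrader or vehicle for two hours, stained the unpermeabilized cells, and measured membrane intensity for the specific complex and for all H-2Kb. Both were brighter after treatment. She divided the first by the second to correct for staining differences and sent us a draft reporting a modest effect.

Reporting that quotient would understate induction by the same factor that total H-2Kb increased. Surface class I can be limited by available peptides, so rapidly destroying one abundant antigen may create additional complexes, whichever instrument measures them. She should subtract the membrane intensity of stained antigen-free cells and present epitope and total H-2Kb separately. She should also image H-2Db and parental cells, with and without degrader. An increase restricted to H-2Kb in reporter cells supports greater peptide supply. This has been demonstrated in few settings, so her own line needs that check.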